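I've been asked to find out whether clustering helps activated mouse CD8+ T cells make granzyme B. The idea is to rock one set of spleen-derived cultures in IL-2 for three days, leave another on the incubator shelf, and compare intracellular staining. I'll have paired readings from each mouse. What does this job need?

A quick answer would credit clustering with the entire granzyme gap, when the cells might also differ in how well they sense IL-2. In activated human CD4+ cells, rocking can reduce CD25 and ICAM-1 despite added IL-2. Labs don't all get the same result, so I'll measure both in our mouse cells.

Matching matters most. I'll start with three mice, activate each animal's cells in one pool, and split them into identical shelf and rocker plates with equal volume, density and feeds. I need to see fewer clumps on the rocker with no loss of viability.

I'll stain at the split, on day two and at harvest. Percent positive could hide dimming, so I also want intensity across all live cells. For untreated wells, I'll take log2(rocker / shelf intensity) per mouse and marker, then size the full experiment from the mean and scatter.

If both markers stay level in that experiment, I'll say so and keep the simple comparison. If either rises or falls, I'll name agitation and cell state beside clustering as possible contributors.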